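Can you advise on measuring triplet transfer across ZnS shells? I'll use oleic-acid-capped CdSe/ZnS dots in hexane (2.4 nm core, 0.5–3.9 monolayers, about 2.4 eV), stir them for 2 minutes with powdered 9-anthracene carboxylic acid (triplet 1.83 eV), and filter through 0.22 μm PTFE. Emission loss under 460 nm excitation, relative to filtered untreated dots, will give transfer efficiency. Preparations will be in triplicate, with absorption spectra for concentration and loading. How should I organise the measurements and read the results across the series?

Your readout responds to any new route for losing excitons, so consider what would happen without triplet transfer. Ligand exchange could create traps, but briefly swapping one carboxylate for another on ZnS is mild and unlikely to cause substantial quenching. A benzoic acid control should show little change. The anthracene barely absorbs at 460 nm or at the dot emission, and its singlet, at roughly 3.1 eV, is out of reach. Triplet transfer, about 0.57 eV downhill, is the likeliest cause of strong quenching.

Loading and intrinsic lifetime matter more across the series, because a twofold change in either could resemble a twofold change in transfer rate. Your spectra address loading, since the acid is poorly soluble in hexane and most of what passes the filter should be bound.

Go ahead with paired treated and untreated aliquots, measured at equal delays with absorbance below about 0.1. Divide integrated emission by the fraction absorbed at 460 nm, then calculate E = 1 − I/I₀. Obtain acceptors per dot, N, by spectral subtraction. Compare (I₀/I − 1)/N across shells, dividing by each untreated lifetime for an approximate rate per acceptor. Expect transfer to decline as the shell thickens, and treat losses of only a few percent as upper limits.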